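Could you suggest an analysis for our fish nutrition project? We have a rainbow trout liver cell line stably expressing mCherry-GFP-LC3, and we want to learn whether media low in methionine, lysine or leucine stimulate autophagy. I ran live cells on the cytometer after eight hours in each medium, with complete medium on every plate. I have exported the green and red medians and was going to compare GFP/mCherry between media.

Look at each colour before dividing. Acid quenches GFP in autolysosomes, but mCherry gets digested there too. Within hours it can decline almost equally, leaving a flat ratio despite active flux. Experience varies between labs and trout cells may differ, so first run a starvation time course and seek an early point when both colours drop beyond noise.

Then repeat your media comparison alongside trout cells expressing mCherry-GFP without LC3. This matters because amino acid shortage can alter fluorescence independently of autophagy.

Within each line, divide each channel's median by its same-plate complete-medium value. Divide the LC3 line's result by the control line's result to obtain R. Report 1 − R(GFP) as autolysosome formation and 1 − R(mCherry) as degradation, judging both against complete-medium variation over at least three independent experiments.

Two positive scores support complete flux, whereas formation alone suggests that digestion lags. Check that bafilomycin A1 largely prevents both losses, and confirm by LC3 immunoblot with and without it. If red holds steady in every medium, your ratio is usable.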